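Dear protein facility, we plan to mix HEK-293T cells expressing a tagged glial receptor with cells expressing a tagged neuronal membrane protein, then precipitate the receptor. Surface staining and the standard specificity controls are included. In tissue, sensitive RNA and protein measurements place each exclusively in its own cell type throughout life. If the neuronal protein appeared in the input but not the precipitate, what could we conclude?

Most people would first suspect poor delivery to the surface, but your staining will address that.

Putting one protein on each side can be an oversimplification, since binding sometimes depends on companions that the reconstruction leaves out. For example, β8 integrin detectably collects neuropilin 1 from adjacent cells only when its own cell is supplied with neuropilin too.

For that to hide a natural complex, the bait must normally have the partner in its own membrane. Your receptor never does, so separating them reproduces the tissue's arrangement.

Go ahead with the two populations as planned. Mix about a day after transfection, culture for two days, and confirm good receptor recovery. If the partner lane is blank, report that association between cells was undetected under these conditions. As with any co-precipitation, that leaves open a contact too weak to survive lysis and washing.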